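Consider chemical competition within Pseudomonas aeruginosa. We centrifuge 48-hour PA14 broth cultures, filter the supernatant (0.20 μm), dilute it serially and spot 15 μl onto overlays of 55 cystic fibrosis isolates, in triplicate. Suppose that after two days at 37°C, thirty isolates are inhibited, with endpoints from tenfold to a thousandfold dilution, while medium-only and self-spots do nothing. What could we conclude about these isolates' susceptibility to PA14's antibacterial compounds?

I picture a PA14 cell running short of nutrients over 48 hours, secreting phenazines and other metabolites while some neighbours lyse and release pyocins. The cells are removed, but soluble compounds and tail-like pyocins pass the filter. A target cell meets them as it starts growing in the overlay, so early killing or sustained arrest leaves a gap still visible two days later.

Could that cell be meeting a phage instead? Phage would pass the filter, and a blank self-spot would not exclude it, because lysogens are usually immune. But it would have to infect many different clinical isolates to explain this result, whereas PA14's pyocins readily account for such breadth and potency. The dilution series also separates the two: replicating phage breaks into discrete plaques near the endpoint, while nonreplicating inhibitors fade evenly. Unless plaques appear, I have little reason to invoke phage.

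Might the cell simply suffer from exhausted, alkaline broth? At tenfold dilution or more, a 15 μl drop soaking into fresh agar should barely alter its nutrition or pH.

I would conclude that 30 of 55 isolates, about 55%, are susceptible to inhibitors released by PA14, with roughly a hundredfold range in apparent sensitivity. Pyocins are the likeliest cause, although the assay does not identify the compounds. The other 25 show no detectable susceptibility at the concentrations and growth conditions tested.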